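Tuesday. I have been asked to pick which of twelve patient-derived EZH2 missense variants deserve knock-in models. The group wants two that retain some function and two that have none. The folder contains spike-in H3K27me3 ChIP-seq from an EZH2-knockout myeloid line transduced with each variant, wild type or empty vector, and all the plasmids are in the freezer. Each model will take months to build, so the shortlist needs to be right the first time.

The shortlist turns on separating weak from inactive, so I need a trustworthy zero. These cells still have EZH1. That protein can rise after EZH2 knockout and drop again on rescue, whether or not the incoming EZH2 works. Empty vector may therefore contain methylation that my variant arms lack.

How much would that matter? If empty vector sits a fraction f of the way from dead enzyme to wild type, true activity a reads as (a − f)/(1 − f). Supposing f were 0.25, I would pick a quarter-active variant as a null. I need a catalytically dead rescue as my zero, which means a new run.

1. I will make Y731F, checking the isoform numbering, and run it in bulk cells alongside wild type, the variants, empty vector and a control guide.
2. I will deliver guide and rescue together, sort on the linked fluorescent marker for matched, near-endogenous expression on day 7, and harvest on day 14.
3. Every construct, including Y731F, gets a western for expression and a co-IP for assembly. Every arm gets an EZH1 blot, and the rescued arms should match.
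4. I will take S as spike-in-normalized signal over fixed target regions and check that wild type resembles the control guide.
5. Within each independent replicate, I will calculate activity (%) = 100 × (S_variant − S_dead)/(S_WT − S_dead).
6. I will report empty vector on that scale too. The evidence for the gap comes from one cell line, and EZH1's role is only correlative, so I need my own f. If it is zero, the existing data will do.

Then I can choose two variants reproducibly between dead and wild type, and two indistinguishable from dead. Unstable or non-assembling variants get flagged and compared with empty vector, because lingering EZH1 could pass for partial function. I also won't assume my nulls have broken active sites, since lost nucleosome contact could look the same.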